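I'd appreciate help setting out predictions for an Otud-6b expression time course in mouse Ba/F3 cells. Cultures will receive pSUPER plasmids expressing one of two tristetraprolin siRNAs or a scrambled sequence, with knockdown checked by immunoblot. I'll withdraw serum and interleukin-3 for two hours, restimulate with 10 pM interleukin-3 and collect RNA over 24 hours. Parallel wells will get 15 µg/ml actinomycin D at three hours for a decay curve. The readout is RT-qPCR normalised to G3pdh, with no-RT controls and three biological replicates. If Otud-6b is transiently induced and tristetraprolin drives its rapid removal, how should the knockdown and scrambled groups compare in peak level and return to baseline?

The Otud-6b level reflects the balance of synthesis and decay. Interleukin-3 should trigger a similar burst of transcription in all groups, but with less tristetraprolin, more transcript survives during the rise and it lingers after transcription subsides.

Transfection or small RNA expression could itself affect RNA turnover. However, the scrambled cells receive the same vector and handling and also express a hairpin, so any general effect is shared and would not explain a difference between groups. Agreement between your two targeting sequences would also make a sequence-specific off-target effect unlikely.

Scrambled cultures should therefore rise to an early peak and fall promptly towards baseline. Both knockdowns should reach a higher, possibly slightly later, peak and return to baseline more slowly, with the clearest separation during the decline. After actinomycin D, each curve plotted against its own starting value should show a longer half-life in the knockdowns, with the larger effect expected from whichever siRNA depletes tristetraprolin more completely.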